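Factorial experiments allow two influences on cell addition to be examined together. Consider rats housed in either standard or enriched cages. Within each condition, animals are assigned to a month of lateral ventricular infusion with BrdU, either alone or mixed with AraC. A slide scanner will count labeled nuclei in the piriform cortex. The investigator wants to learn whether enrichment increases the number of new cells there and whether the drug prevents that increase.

All four groups depend on the drugs reaching the place where the cortex's new cells are born. Ventricular BrdU and AraC act chiefly on periventricular progenitors, probably because clearance outpaces penetration, and a month of infusion does not appear to overcome this. A region as lateral as the piriform cortex may therefore show little labeling under any housing condition. Support for this limit is qualitative, so each region needs a direct test.

The remedy has two parts. BrdU is given to every group by daily intraperitoneal injection, conventionally at 50–200 mg/kg, using the lowest dose that labels reliably and preserves growth. AraC is then validated separately, since changing the label's route does nothing for the inhibitor's reach.

Before the factorial experiment, compare AraC with vehicle in both the cortex and a periventricular nucleus. Suppression in each equals 1 − (mean AraC count ÷ mean vehicle count). Suppression at both sites justifies proceeding, whereas suppression at neither calls for checking delivery and dose. Periventricular suppression alone calls for validated local infusion or another target.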